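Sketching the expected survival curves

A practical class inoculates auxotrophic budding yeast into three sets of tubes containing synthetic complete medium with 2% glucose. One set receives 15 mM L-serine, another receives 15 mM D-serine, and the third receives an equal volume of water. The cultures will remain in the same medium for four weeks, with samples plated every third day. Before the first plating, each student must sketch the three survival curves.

Draw the L-serine curve declining last, the untreated curve first, and the D-serine curve between them. It is tempting to superimpose the last two, since D-serine cannot replace L-serine as a nutrient. That argument excludes just one way of acting. D-serine resembles no treatment at 5 mM, but from about 10 mM it gives a benefit that stays roughly level through 30 mM, while the L-serine benefit keeps rising. Its mechanism is unknown, and at 10 mM it works without altering medium pH.

When the counts arrive, calculate three differences in mean lifespan, each with a confidence interval. L minus untreated measures total benefit, D minus untreated measures the control's activity, and L minus D measures the stereospecific advantage. Reporting only the last understates what L-serine does.

This expectation comes from a single strain and medium and does not predict survival in days. Check it with matched doses from 5 to 30 mM, include an osmolarity-matched culture, and repeat any test of pathway mutants at both low and high doses.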